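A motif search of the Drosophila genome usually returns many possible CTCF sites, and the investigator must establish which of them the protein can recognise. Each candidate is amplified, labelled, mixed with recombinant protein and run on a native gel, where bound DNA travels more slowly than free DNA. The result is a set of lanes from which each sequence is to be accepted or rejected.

The most consequential choice is the protein construct. Expressing just the eleven zinc fingers is tempting because they read the motif, but this fragment can miss sites that complete CTCF binds. An unshifted probe is therefore inconclusive when only the fingers have been tried. Flanking residues may assist binding, or the fragment may fold less well. Neither the cause nor the frequency of these misses is established.

Clone the entire coding sequence as a GST fusion. E. coli makes enough active protein for this assay. Verify a product near 120 kDa, and respond to degradation with cooler induction before considering truncation.

Begin with 0.2 µg of protein and a 150–250 bp probe in a binding buffer containing zinc and poly(dI-dC). After 15 minutes at room temperature, separate the complexes on a cold 3.5% native polyacrylamide gel. Include GST alone, unrelated DNA and an established site. Reject a candidate only when it remains free across a titration of the complete protein that shifts the established site. Whether accepted sites are occupied in cells requires a separate test.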